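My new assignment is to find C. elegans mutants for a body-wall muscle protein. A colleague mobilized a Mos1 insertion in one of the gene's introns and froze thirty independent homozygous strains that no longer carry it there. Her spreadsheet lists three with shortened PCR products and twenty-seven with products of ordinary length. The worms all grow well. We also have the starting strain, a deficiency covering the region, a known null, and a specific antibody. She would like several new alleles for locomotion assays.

Thawing only the three deletion strains would save work, but could lose useful alleles. Flanking PCR misses tiny or distant lesions, and good growth says little if the gene is dispensable. In flies, a fully excised line with intact exons can lack detectable protein. That rests on one allele, and I have no rate for worms, so I will examine all thirty.

First, I will confirm that the antibody stains wild-type muscle strongly and that the signal disappears in the null.

Second, I will stain every strain, with both controls in each batch. No strain gets rejected, or promoted to control, because of its band.

Third, I will take unsaturated images and define S as mean muscle intensity minus background in the same image. The remaining fraction is (S_line − S_null)/(S_control − S_null). Variation among control worms sets the cutoff. I will keep reproducibly dim strains and drop only those with normal staining and no other sign of damage. The three deletions stay regardless, because staining can miss inactive proteins that keep the epitope, as well as isoforms without it.

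Fourth, I will put each candidate over the deficiency and over the null, scoring staining and locomotion against the corresponding heterozygotes. Those that fail to complement go on to rescue with a cDNA transgene.

Fifth, I will sequence the entire locus, including introns, in the candidates, the starting strain, and a precise excision with normal protein and movement. The reference genome alone cannot separate new changes from strain polymorphisms.

Sixth, if I find only a small noncoding change, I will examine its conservation across Caenorhabditis species and keep the confirmed allele either way. Neither conservation nor rescue proves that change causal, and a hidden rearrangement remains possible. Blank staining could also mean a strong hypomorph, so key locomotion results need an independent allele.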